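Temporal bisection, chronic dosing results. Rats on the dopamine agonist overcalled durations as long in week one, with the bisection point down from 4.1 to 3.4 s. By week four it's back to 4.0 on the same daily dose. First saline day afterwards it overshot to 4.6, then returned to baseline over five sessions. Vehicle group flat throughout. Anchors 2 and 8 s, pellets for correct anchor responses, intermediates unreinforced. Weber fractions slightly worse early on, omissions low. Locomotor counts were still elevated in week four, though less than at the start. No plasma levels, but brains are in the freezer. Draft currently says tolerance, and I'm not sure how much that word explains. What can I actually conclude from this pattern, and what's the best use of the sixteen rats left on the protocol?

You can conclude that the drug shifted timing and that an opposing adaptation outlasted it. This matches the classic clock pattern: the clock runs about 20% fast, rats relearn the rewarded anchors, and those memories produce an overshoot on saline.

Recalibration is my best bet, but receptor tolerance with withdrawal predicts the same shape. Persistent hyperactivity argues only against complete, general tolerance, and faster clearance alone cannot explain the overshoot. I'd write "compensation during repeated dosing, with an opposite aftereffect on withdrawal."

Assuming the sixteen are drug-naive, separate exposure from practice under the drug:

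- Match two groups of eight on baseline bisection point.
- For four weeks, give one drug before sessions and saline afterwards, and the other the reverse. Delay the second injection an hour or two, and check that the drug should clear overnight.
- Test both with drug beforehand. A shift toward 3.4 s only in the group previously dosed afterwards supports recalibration. Little shift in either supports pharmacological tolerance, and a partial shift suggests both.
- Finish with saline sessions, where recalibration predicts overshoot mainly in rats that practiced drugged.

Keep the challenge short to limit relearning, and collect plasma afterwards if permitted. Leave the brains frozen for now, since receptor changes alone wouldn't establish what restored timing.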